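A rising correlation between two super-resolution images is easily read as two proteins coming together. Yet one may simply have become more abundant, since sparse labelling gives noisy images that probably depress the coefficient.

Likewise, a mouse that learns weakly can appear to time its conditioned blinks badly, because small random twitches make up more of its recorded responses. In each case, an unintended variable leaks into the score.

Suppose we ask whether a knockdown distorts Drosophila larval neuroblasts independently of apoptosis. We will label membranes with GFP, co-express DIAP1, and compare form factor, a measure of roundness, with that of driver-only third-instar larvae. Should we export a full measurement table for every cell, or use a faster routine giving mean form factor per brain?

Here too, the groups might differ in a background trait linked to the score, which would masquerade as the effect sought. The candidate, corresponding to abundance or blink strength, is area. In intestinal stem cells, DIAP1 alone can cause unexplained enlargement, and larger cells are more convoluted in every genotype. If neuroblasts behave similarly, a rescued defect could appear to persist.

That remains a suspicion, so export the full table and test it. Image control, DIAP1-only, knockdown-only and combined larvae. Check whether DIAP1 shifts area, and measure any persistent enlargement from that baseline. Next, plot form factor against area within each genotype. If areas differ and shape follows area, compare the two DIAP1 groups at matching sizes, with brains as replicates.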